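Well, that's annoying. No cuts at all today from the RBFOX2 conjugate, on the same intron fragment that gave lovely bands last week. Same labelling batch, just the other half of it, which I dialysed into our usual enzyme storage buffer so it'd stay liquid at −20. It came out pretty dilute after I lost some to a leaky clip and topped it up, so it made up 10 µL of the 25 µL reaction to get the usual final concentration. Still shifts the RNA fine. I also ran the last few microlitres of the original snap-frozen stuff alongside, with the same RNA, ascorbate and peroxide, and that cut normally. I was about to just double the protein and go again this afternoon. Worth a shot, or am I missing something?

Don't double it, because the likely culprit is glycerol. A storage buffer that stays liquid at −20 is usually 50% glycerol, so 10 µL in 25 µL puts about 20% in your reaction. That scavenges hydroxyl radicals very effectively while leaving binding intact, which fits both the normal shift and the working snap-frozen sample. Doubling would take you to 40%.

Exchange the conjugate into glycerol-free cleavage buffer, aiming for less than about 0.5% in the reaction. Two passes through spin desalting columns should get you there this afternoon, though dilute the viscous stock first and reconcentrate afterwards in a centrifugal filter. Recheck the concentration or shift, since dilute protein is easily lost, then use your usual amount.

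If it still won't cut, check the storage recipe for EDTA or DTT, as prolonged exposure may have compromised the tethered iron. A free Fe-EDTA reaction containing the exchanged sample will help distinguish the two problems. Weak cutting compared with a buffer-only Fe-EDTA control means scavenger remains, whereas a normal ladder points to the conjugate, and I'd then label a fresh batch.

Snap-freeze whatever you recover in single-use aliquots without glycerol, since you know this protein tolerates freezing.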